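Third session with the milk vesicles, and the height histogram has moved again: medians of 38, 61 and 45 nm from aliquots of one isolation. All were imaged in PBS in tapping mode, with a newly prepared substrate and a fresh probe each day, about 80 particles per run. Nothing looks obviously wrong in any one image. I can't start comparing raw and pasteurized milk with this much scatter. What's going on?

My best bet is that each day's substrate flattens and selects the vesicles differently. Sampling 80 particles typically moves a median by only 10 to 15%.

1. Surface adhesion varies. Prepare substrates as one batch, fixing coating concentration, rinsing, age and adsorption time. If you use polylysine, try 0.001% for gentler binding. If you use EDC/NHS on a partly hydrophobic gold monolayer, try polylysine/glutaraldehyde on mica, which may flatten vesicles less.
2. Tapping force varies between probes, compressing the vesicles. Calibrate each probe, fix the free amplitude in nanometers and keep the setpoint near 90%, or use force-controlled imaging at about 100 pN.
3. The aliquots differ through thawing or residual casein micelles. Thaw once, mix identically, and consider EDTA followed by size exclusion.

To separate these, put one aliquot on three independently prepared substrates and image them with one probe, returning to the first to check for tip changes. Differences implicate the surface. Then rescan one field at lower force, where rising heights indicate compression. If neither matters, compare aliquots side by side.

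Try reanalyzing your existing images too. Use one height threshold, fit tip-corrected spherical caps, and convert membrane area to equivalent sphere diameter. This largely cancels spreading but cannot recover vesicles that burst or never bound, so check against an independent sizing of the same stock.

For the real comparison, run raw and pasteurized samples together, blinded, with about 200 particles each from at least three isolations. If scatter persists, size by cryo-EM.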